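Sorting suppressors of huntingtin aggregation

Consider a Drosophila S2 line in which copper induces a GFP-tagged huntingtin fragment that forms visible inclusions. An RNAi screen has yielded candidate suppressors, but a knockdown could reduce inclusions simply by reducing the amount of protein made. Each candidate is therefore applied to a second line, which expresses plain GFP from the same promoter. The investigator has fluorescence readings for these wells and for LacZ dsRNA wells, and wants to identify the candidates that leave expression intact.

Every comparison here rests on one dsRNA whose neutrality is untested. Although LacZ is bacterial, a single short match to a fly transcript may be enough to lower GFP. Candidates that equal LacZ would then be lowering expression just as much, however tight the replicates.

Search both LacZ strands for 19-nucleotide matches to fly transcripts. Most importantly, plate LacZ beside untreated cells and an unrelated control dsRNA, with identical copper induction. From independent experiments, estimate each control's per-cell intensity relative to untreated cells, with a confidence interval.

If all three agree well within your tolerance, no correction is needed. If both dsRNAs are equally low, suspect a general treatment effect and retain a dose-matched baseline. If LacZ alone is low, replace it. Multiply each candidate-to-LacZ ratio by the LacZ-to-untreated ratio as a provisional correction, then retest the retained candidates against a validated control in both lines.

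The evidence for this bias is one qualitative report from fly cells, so let your own plate decide whether it applies.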